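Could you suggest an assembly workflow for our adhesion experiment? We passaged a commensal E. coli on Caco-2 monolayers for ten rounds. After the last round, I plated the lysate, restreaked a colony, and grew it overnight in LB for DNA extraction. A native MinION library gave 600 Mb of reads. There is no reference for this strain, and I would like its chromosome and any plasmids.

An ordinary isolate assembly will do. Co-culture experiments need extra care when DNA is extracted from the cells and bacteria together. Human repeats then survive host subtraction and can become false plasmids or tangle the graph, so it pays to select reads bearing the bacterium's Dam adenine methylation. Your DNA came from a restreaked colony grown in LB, which left the Caco-2 material behind. A methylation filter would have no human reads to remove and could cost you small plasmids.

1. Trim adapters and drop the lowest-quality reads, keeping any length cutoff gentle.
2. Divide retained bases by about 5 Mb to estimate depth. Before filtering, you have roughly 120-fold coverage, which is ample.
3. Assemble with a long-read assembler such as Flye, then polish.
4. Inspect the graph and map the reads back to check coverage and circular junctions.
5. Look through unassembled reads for small plasmids, and confirm doubtful ones by PCR.

Report the result as the genome of that clone, since other members of the passaged population may differ.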